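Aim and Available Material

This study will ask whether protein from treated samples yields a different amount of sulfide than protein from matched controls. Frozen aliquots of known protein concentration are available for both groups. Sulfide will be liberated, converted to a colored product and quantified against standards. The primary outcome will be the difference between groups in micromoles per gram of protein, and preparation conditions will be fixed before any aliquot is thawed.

No reductant will be included in the digestion. Alkali liberates sulfide unaided, and ascorbate could bias our values downward, since it substantially reduces yield in NaOH at 80 °C.

Every 50 µL aliquot (0.5 mg protein) will receive 100 µL of 0.4 M trisodium phosphate, chosen over NaOH for precision, plus 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Capped tubes will then be shaken for 45 minutes at 95 °C. Because brief heating risks incomplete release, a pilot time series will confirm that this duration reaches the plateau.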